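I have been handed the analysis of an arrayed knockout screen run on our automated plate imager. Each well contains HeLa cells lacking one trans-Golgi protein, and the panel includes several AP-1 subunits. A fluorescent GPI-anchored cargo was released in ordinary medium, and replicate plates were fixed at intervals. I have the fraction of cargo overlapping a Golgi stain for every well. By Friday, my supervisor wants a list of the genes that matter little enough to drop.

Normally I would rank wells by leftover Golgi signal and drop those resembling controls, but that could discard real sorting factors. Without AP-1, cargo can still escape in microtubule-dependent tubules, apparently unsorted. Fixed plates miss this just as movies do, because both record only how much has left.

So I need paired plates, one with vehicle and one with 10 µM nocodazole from four hours before release until fixation. I will sample densely over two hours, check that controls still export, and make sure segmentation catches all the scattered stacks. After scoring arrival separately, I will fit each decline from its peak to A·exp(−t/τ) + C, or report retention if nothing declines. Then I will divide each knockout's τ by its matched control's. A ratio that reproducibly grows in nocodazole suggests a bypass, although it cannot give that gene's share of normal traffic.

I also need live imaging without drug, to look for extra tubules carrying both my cargo and VSVG, which normally travel apart. Masking may not extend to the other genes, so I must test them. Friday's list will be provisional.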